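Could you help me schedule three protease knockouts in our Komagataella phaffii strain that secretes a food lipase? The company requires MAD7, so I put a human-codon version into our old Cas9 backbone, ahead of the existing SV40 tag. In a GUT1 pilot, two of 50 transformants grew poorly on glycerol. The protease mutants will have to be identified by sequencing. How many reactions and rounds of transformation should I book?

Book a round of vector improvement first. At your pilot rate, you would need 74 colonies per gene for a 95% chance of one hit, whereas at 60% you would need four. The inherited SV40 nuclear localization signal is the first suspect, because it can lower MAD7 editing in this host more than tenfold.

1. Replace it with a single C-terminal signal from K. phaffii Set7. If possible, put both signals on two or three human-codon genes, since the choices interact. Do not count on yeast codon optimization, which can eliminate editing and reduce colony numbers.
2. Using your GUT1 guide, score 40–70 random transformants per construct and record yields. Repeat this once, as the evidence favoring Set7 is narrow.
3. Try the winner with at least two guides per protease. Estimate each frequency p, which may be well below the GUT1 value, and book ln(0.05)/ln(1−p) reactions per gene.
4. Count only frameshifts toward p, since about a third of edits may be in frame.

Then allow three sequential knockout rounds, plus a spare for failed guides.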